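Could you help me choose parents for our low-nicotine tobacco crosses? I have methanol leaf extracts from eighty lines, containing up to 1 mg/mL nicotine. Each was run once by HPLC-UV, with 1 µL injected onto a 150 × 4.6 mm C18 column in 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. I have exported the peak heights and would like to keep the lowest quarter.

Secure the peak shape before ranking anything. With so little hexafluorophosphate retaining nicotine, even 1 µL of methanolic extract can deform peaks unpredictably, and a flattened peak would make an ordinary line look desirable.

Move to 20 mM salt and, where practical, make up extracts and standards in eluent. If you must keep your present solutions, halve the injection. The safe salt level is uncertain, so superimpose six runs of your richest extract and confirm that their outlines agree. Then recalibrate, rerun the lines and select parents on nicotine per gram of leaf, calculated from areas.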